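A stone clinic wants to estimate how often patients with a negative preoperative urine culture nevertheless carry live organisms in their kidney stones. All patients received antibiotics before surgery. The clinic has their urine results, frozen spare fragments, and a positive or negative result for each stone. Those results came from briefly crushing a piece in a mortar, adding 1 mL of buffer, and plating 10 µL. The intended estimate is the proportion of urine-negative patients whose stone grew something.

Reculture the spare fragments by brief bead beating before calculating that proportion. The reason follows from how a colony arises.

Suppose a fragment holds N viable units, processing releases a fraction r, and a fraction s survives. Plating 10 µL from 1 mL gives an expected colony count of m = 0.01 × N × r × s. With random sampling, the chance of an empty plate is exp(−m).

If m is 100, halving release leaves the result positive. If m is 2, halving release raises the chance of an empty plate from about 14% to 37%. Treated stones can lie in this low range, so coarse crushing can understate the clinic's proportion. Beating helps whenever r rises by a larger factor than s falls, which appears true for one short cycle.

The procedure is therefore as follows.

1. Weigh two matched portions of each stone and assign them randomly to beating or grinding, each with 1 mL of sterile buffer.
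2. Beat once with metal beads in a reinforced tube for 15 seconds at about 8,000 rpm, adjusted to the shortest run that makes a slurry.
3. Plate 10 µL each on blood and MacConkey agar. Incubate at 37°C in 5% carbon dioxide for 48–72 hours.
4. Identify all growth and multiply colonies by 100 for CFU/mL. Because these patients have no urine isolate to match, examine processing blanks closely and question environmental species.
5. Divide the number of credible positives after beating by n, the number of urine-negative patients tested.
6. Report the processing gain as (b − c)/n, where b stones grew only after beating and c only after grinding. Apply the exact McNemar test, and check whether heavier portions explain disagreements.

This pairing matters because the gain's size is poorly established. The final proportion still omits anaerobes and some fastidious organisms, and it does not establish postoperative infection risk.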